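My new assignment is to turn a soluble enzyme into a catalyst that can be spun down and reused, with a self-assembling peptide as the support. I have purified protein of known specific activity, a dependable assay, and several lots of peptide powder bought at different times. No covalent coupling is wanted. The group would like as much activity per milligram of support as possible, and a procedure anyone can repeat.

Most people would dissolve the powder with the enzyme and let the support form around it. My worry is that individual peptide molecules can suppress an enzyme that sits happily on their assembled surfaces. Where that happens, mixing everything together can cost around tenfold in active loading. An older lot could also look superior merely because it partly assembled during storage.

The evidence comes from RubisCO with a few similar peptides, and the mechanism is unknown. I will therefore begin by measuring my enzyme without peptide, with newly dissolved peptide, and with an equal concentration of isolated structures. Any lots that disagree go to electron microscopy. If monomer proves harmless, mixing together remains an option. Otherwise, this is my plan.

1. I will pick a peptide whose charge opposes the enzyme's, knowing that this alone does not guarantee success.
2. I will build the support with no enzyme present, using 10–20 mM for tube-forming dipeptides or 2.5–5 mM for fiber formers in a compatible buffer. It gets brief sonication and three days at room temperature.
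3. I will spin for an hour at roughly 400,000 g and 4 °C, pour off the residual monomer, and resuspend in new buffer. This is the step I must never skip.
4. I will add graded amounts of enzyme to about 0.8 mg/mL support, wait 16–20 hours at 4 °C, and pellet and resuspend again.
5. I will calculate recovery as total pellet activity over matched free-enzyme activity, and active loading as pellet activity / (free-enzyme specific activity × support mass).
6. I will look for protein and activity in the supernatant. If neither appears and recovery is poor, I should suspect inhibition, blocked active sites, or precipitation. Sediment after five minutes at 8,000 g points toward the last.
7. I will verify retention through washes with up to 300 mM salt, then reproduce the result across lots.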